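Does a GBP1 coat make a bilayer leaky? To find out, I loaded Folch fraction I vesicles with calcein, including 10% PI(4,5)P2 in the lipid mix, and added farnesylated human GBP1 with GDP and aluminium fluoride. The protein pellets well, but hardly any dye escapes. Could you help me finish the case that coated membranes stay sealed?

Your vesicles may never have been coated. Folch leaves most activated GBP1 in free, pelletable discs and stacks, and neither PI(4,5)P2 nor phosphatidylserine overcomes that.

Repeat the leakage assay on brain polar lipid extract, with Folch plus 25% cholesterol as a second binding condition. Using matched calcein-free vesicles, confirm that activation increases FRET between Alexa Fluor 488-labelled GBP1 and 0.5% rhodamine-PE, and that micrographs show fringed outlines. Test your original mixture too, because experience elsewhere is mixed. Interpret dye retention only where both checks show a coat.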